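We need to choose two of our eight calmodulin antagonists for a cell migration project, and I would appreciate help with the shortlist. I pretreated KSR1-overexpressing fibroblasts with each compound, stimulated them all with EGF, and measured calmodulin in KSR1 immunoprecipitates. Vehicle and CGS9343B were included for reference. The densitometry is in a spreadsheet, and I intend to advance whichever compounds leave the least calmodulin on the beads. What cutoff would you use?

Hold off on a cutoff, because that ranking could discard the compounds you want. EGF alone can clear nearly all calmodulin from KSR1 within minutes, so an inactive compound would score very well. CGS9343B leaves the resting complex alone but prevents its breakup, and it could finish last. You cannot count on rebinding in the lysate to even things out, as the contrast can persist throughout immunoprecipitation.

Begin by confirming your buffer. Compare 1 mM calcium with 1 mM EGTA through lysis and washing. Expect binding only with calcium, and use that for the screen.

Next, sample untreated cells at 0, 1, 5 and 10 minutes after EGF. This tells you which direction an inhibitor has to oppose. Select a time when the response is complete.

Then repeat the panel with a resting partner for every stimulated dish, including vehicle, on at least three independent occasions. Define R as calmodulin divided by recovered KSR1, normalize resting vehicle to 1, and calculate D = R(stimulated) − R(resting).

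Sort the compounds using both numbers. If vehicle gives D near −1, a compound with resting R near 1 and D near 0 blocks release. One that matches vehicle on both is inactive in this assay. One with low resting R disrupts the existing complex and belongs in a separate class, whatever its D.

Exclude candidates that harm viability, change protein abundance, disturb resting MEK or ERK binding, or suppress EGF receptor activation. An upstream block would mimic a hit.

Make the final choice on function, measuring KSR1 recruitment and ERK activation at the membrane separately from the cytoplasm. More complex can go with less signaling.

This behavior is documented for just one antagonist and cell line, and the ERK effect may not hold at normal KSR1 levels. Favor two structurally unrelated finalists and check them at endogenous expression before starting migration assays.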